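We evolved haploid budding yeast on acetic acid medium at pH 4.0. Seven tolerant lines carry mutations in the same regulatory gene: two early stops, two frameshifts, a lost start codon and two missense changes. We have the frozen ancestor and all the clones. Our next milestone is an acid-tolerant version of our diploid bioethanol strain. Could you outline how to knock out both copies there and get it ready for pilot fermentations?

First establish which edit gives tolerance. Even early stops and frameshifts may leave some function, so a full deletion could make your strain more acid sensitive. Rebuild several exact alleles, including a stop and a missense change, at the ancestor's native locus. Spot tenfold dilutions beside the ancestor, evolved clones and a deletion on your pH 4.0 acetic acid medium and unstressed medium. Agreement on another acid would not settle this. Put an allele that matches its evolved clone into both production copies, then confirm tolerance before piloting. Deletions often work, but choose one only if it matches too.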